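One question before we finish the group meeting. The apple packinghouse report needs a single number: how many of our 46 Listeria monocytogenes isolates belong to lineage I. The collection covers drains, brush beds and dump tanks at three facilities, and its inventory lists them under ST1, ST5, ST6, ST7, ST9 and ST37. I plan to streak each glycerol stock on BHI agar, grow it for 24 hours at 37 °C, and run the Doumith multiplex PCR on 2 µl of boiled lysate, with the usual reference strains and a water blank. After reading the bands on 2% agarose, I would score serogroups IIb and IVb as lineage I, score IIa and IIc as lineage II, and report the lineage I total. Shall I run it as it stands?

The PCR reports serogroup and you want lineage, so the main issue is whether your packinghouse isolates follow the same correspondence as the reference strains. It can fail, because some lineage III strains are serotype 4b and can be mistaken for lineage I, and some unusual strains give band patterns outside the standard scheme. Your inventory doesn't point to either problem, though. ST1 and ST6 are lineage I and normally IVb, ST5 is lineage I and IIb, ST7 and ST37 are lineage II and IIa, and ST9 is lineage II and usually IIc. An ST9 isolate typing as IIa would leave your total unchanged. The variant IVb pattern with an extra lmo0737 band is mainly associated with other sequence types, and it would be visible on the gel anyway.

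Could their origin make your isolates amplify differently from the references? Drains and dump tanks carry sanitizer and fruit debris, but you are lysing fresh growth on BHI from stored isolates, so that material is long gone. Boiled lysates do vary, but the multiplex includes prs in every tube, so a failed lysate shows up as a failure instead of being scored as lineage II. The references show that each primer pair works, the blank covers reagent contamination, and 2% agarose separates the diagnostic bands adequately.

Some of the 46 may also be repeat recoveries of one resident strain. That would matter if you were counting independent introductions or comparing facilities, but the report asks only for a number of isolates.

I am confident the scoring rule fits this collection, and I expect the total to match the number listed under ST1, ST5 and ST6. Yes, run it as it stands and report IIb plus IVb as lineage I.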